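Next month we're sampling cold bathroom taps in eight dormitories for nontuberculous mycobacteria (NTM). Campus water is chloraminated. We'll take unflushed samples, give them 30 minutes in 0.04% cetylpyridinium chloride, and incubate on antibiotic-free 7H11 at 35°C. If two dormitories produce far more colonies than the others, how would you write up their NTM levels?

Hold the write-up until you've acid-fast stained around 20 random colonies per sample and identified several. In one city's chloraminated water, your protocol yields mainly NTM from low-count buildings, while under 10% of unflushed isolates from the highest-count taps are confirmed by MALDI-TOF mass spectrometry. Your two leaders might therefore lose their lead. Where many colonies go unconfirmed, identify at least a tenth, chosen randomly, and calculate count × (NTM isolates ÷ isolates analyzed) for that sample. Because a low answer doesn't demonstrate scarcity, label it "recovered, identifiable NTM" and print it beside the raw count.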